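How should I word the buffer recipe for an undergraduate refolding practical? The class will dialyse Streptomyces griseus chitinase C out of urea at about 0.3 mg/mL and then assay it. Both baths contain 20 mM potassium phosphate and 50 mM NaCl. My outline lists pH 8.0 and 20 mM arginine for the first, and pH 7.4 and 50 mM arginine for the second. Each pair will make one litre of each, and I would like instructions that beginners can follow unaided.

The standard wording is "dissolve everything, then adjust the pH," and here you should expect it to give your class aggregated protein. Arginine free base carries this dilute phosphate from pH 8 up to about 10–10.5. Chitinase C depends partly on that alkalinity to stay in solution as it refolds, so correcting the pH defeats the arginine. Your two pH values belong to the phosphate before the addition.

I would print these instructions:

1. Prepare two one-litre baths of 20 mM potassium phosphate and 50 mM NaCl.
2. Adjust bath A to pH 8.0 and bath B to pH 7.4, and record the readings.
3. Dissolve 3.48 g of arginine free base in A and 8.71 g in B. Do not use arginine hydrochloride, which will not make the baths alkaline.
4. Record each pH again. It is meant to be much higher now, so do not add acid.
5. Chill both baths. Dialyse in the cold for 16 hours in A, then for 6–12 hours in B.

Conscientious students will want to fix the high reading, so have the demonstrators collect the acid bottles after step 2.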